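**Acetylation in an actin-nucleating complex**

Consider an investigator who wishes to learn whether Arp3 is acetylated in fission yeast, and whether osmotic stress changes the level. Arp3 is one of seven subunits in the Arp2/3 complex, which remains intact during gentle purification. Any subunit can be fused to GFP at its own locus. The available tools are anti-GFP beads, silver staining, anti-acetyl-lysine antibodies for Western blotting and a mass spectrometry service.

The obvious construct, Arp3-GFP, gives an easily identified band but risks a false negative. A terminal tag can suppress modification of the protein that carries it, even when growth and assembly are normal. The budding yeast septin Shs1 behaves this way with C-terminal GFP, and apparently with a 3 kDa epitope. Placing the tag far from suspected sites is no safeguard, because a terminus may be needed for modification elsewhere.

1. **Leave Arp3 untagged and tag a stable partner.** If only one preparation is possible, it should be this one.
2. Choose a bait that recovers Arp3 well and migrates away from it. GFP adds about 27 kDa, which would move the smallest subunits close to Arp3, at about 47 kDa. The ARPC2 subunit is a better candidate.
3. Purify from stressed and unstressed cells under native conditions, checking that the washes leave the complex intact.
4. Divide each eluate between a silver-stained gel and blots. Establish by trial which gel separates Arp3 from the similarly sized Arp2.
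5. Confirm the identity of the Arp3 band by mass spectrometry.
6. Read that band with two independent anti-acetyl-lysine antibodies if possible, since their site preferences differ.
7. For each condition, calculate the acetyl signal divided by the amount of Arp3 recovered, and compare these ratios. Draw no conclusion about the bait from a blank bait band.

The basis for this precaution is narrow, consisting of unquantified blots of a single protein. Many proteins may tolerate tags, and a partner's tag may have effects of its own. Where later work requires an Arp3 fusion, compare its normalized signal with that of untagged Arp3 first. For a target with no stable partner, use an antibody against the native protein or compare tags at different positions.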